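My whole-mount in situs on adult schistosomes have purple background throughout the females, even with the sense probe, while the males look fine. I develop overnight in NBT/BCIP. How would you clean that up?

The likeliest source is the vitellaria, which fill much of the female and tend to trap probe and antibody. Overnight development then amplifies that background.

Run a few females with no probe, and a few with neither probe nor antibody, alongside your sense control.

- If only the sense worms stain, the probe is sticking. Cut its concentration three- to fivefold, hybridise 2 to 3°C warmer, and extend the hot 0.2× SSC washes.
- If the no-probe worms stain only with antibody, block for two hours in 5% horse serum plus 0.5% Western blocking reagent. Dilute the anti-DIG to about 1:4,000 and wash at least six times for 20 minutes.
- If they stain without antibody, suspect endogenous phosphatase. Add 30 minutes at 65 to 70°C before blocking, as levamisole alone may not be enough.

For the next run, I'd also bleach before proteinase K in 5% formamide, 1.2% hydrogen peroxide and 0.5× SSC for about an hour under bright light. Develop the sexes separately in the dark, check every 30 minutes, and stop sense and antisense together. Afterwards, 10 to 20 minutes in absolute ethanol clears some haze.

If the background persists, try preabsorbing the antibody against fixed females, or use sections to distinguish your signal from the vitellaria.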